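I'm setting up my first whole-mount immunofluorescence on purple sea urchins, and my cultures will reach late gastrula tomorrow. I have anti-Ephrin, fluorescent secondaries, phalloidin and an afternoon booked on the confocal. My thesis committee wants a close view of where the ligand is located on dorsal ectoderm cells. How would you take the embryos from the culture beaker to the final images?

Your key decision is the fixative: give them 20 minutes in formaldehyde with PEM, a cytoskeleton-stabilizing buffer. Those cells send slender cytonemes as far as 15 µm into the blastocoel, and the bulk of the Ephrin staining is on them. With methanol, or formaldehyde in seawater or PBS, they vanish, leaving an attractive but misleading picture of labeled cell bodies.

Tomorrow, make up 4% formaldehyde containing 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. Pipette away all the seawater you can, as calcium ties up EGTA. Let the embryos settle through at least 20 volumes of fixative at room temperature, then wash carefully with PBS.

Only the buffer choice and timing rest on urchin experience, and that is qualitative. Before adding antibody, therefore, check a portion with phalloidin against seawater-fixed siblings. You want long basal projections and an undamaged blastocoel.

Then block, stain, and image the ectoderm side-on with 15 µm or more of cavity. Genuine Ephrin threads should contain actin, while ventral cytonemes should be Ephrin-negative.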